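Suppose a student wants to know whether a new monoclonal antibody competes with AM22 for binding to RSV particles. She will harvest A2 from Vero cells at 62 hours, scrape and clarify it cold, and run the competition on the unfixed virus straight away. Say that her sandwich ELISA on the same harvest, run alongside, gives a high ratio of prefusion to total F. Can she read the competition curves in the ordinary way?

Yes, she can. Remember when this kind of antigen lets you down: it can start out poor in prefusion F, particularly if sonicated, and about three days in the refrigerator leave almost none. Her virus goes directly from a gentle harvest into the assay, and her ratio shows that the form AM22 recognizes is plentiful. Fixation is for antigen that has to wait, and hers does not. She should plot AM22 binding against competitor concentration and interpret the curves as usual.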